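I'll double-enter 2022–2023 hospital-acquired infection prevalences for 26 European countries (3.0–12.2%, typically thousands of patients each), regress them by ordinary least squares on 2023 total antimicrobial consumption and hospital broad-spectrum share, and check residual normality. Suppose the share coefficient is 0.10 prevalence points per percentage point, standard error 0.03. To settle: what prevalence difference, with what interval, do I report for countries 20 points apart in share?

The contrast is a rescaling of the coefficient: 20 × 0.10 gives 2.0 prevalence points, with a standard error of 20 × 0.03, or 0.6. Twenty-six countries and three fitted parameters leave 23 degrees of freedom, so the 95% t multiplier is 2.07 and the margin is 1.24 points.

One concern is that ordinary least squares treats surveys of different sizes as equally precise. At 7% prevalence, a survey of 5,000 patients has a sampling error of about 0.36 points, perhaps roughly doubled by clustering within hospitals. By comparison, a range of 3.0–12.2% suggests a between-country standard deviation of roughly 2 points. Sampling variance of about 0.1–0.5 is thus small beside a likely residual variance of roughly 2–4. That noise is already included in the fitted standard error, and its unevenness is unlikely to alter the interval much.

Another concern is that a straight line could fail near the bounds of a percentage or beyond the observed shares. A 2-point shift around 7% stays well clear of zero, however, and European broad-spectrum shares span several tens of points. A 20-point contrast therefore involves neither saturation nor an unreasonable extrapolation.

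The result to report is that, at the same total antimicrobial consumption, countries with a broad-spectrum share 20 percentage points higher have a hospital-acquired infection prevalence that is on average 2.0 percentage points higher, with a 95% confidence interval of 0.8 to 3.2. This describes an average association across countries, rather than the range for any particular pair or the effect of changing prescribing.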